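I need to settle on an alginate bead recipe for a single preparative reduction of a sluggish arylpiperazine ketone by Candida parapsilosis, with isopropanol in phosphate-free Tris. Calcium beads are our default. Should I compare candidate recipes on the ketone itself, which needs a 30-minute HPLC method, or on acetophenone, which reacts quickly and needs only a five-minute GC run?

People often fear that the buffer will dissolve alginate, but yours has no phosphate to strip the gel. The real risk is letting an undemanding substitute choose for a demanding task. When every candidate reaches the plateau, effects of the matrix on the catalyst vanish from the endpoint. Acetophenone could show a near tie, and you would keep calcium at the expense of your yield.

Use the real ketone, and put zinc-gelled beads at the top of your list. With this yeast they finish about level with calcium on easy substrates, yet can go much further on slow piperazine ketones, for reasons still unproven. They wear out sooner on reuse, which costs you nothing in one run.

Harden matched batches for 12 hours in chilled 2% w/v zinc chloride or calcium chloride, and rinse three times with 50 mM Tris, pH 7.5. Compare them on 10 mM ketone with 4% isopropanol at 2, 4, 8 and 24 hours, and verify the winner's enantiomeric excess.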